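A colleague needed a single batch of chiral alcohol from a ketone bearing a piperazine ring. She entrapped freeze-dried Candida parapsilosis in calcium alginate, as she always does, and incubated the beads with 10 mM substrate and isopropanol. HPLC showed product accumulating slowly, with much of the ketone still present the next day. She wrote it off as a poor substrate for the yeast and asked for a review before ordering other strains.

She should try gelling the same cells with zinc before giving up on them. The ion that sets alginate also affects catalysis, and fresh zinc beads can carry a slow reduction substantially further, sometimes by tens of percentage points. Neither a long zinc cure nor an amine in the substrate rules this out. Toxicity may matter little, because the yeast's zinc-containing reductase can regenerate its own NADH from isopropanol.

She should split one cell slurry in about 1.3% alginate, dripping half into chilled 2% w/v zinc chloride and half into 2% calcium chloride. Both portions need a 12-hour cure and three washes in 50 mM Tris, pH 7.5. She can then shake 0.3 g of beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol at 30 °C.

The evidence is limited and the mechanism untested, so she should compare conversion at 2, 4, 8 and 24 hours and check enantiomeric excess. Zinc beads fade faster on repeated reuse, but that costs her nothing in one batch.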